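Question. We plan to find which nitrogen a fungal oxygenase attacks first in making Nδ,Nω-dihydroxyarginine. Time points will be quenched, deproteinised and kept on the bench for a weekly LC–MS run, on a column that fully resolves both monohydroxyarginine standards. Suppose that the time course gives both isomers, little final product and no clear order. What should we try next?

Model answer. Coelution is the obvious worry, but this column separates the isomers. More telling is the long stay in solution, which lets slow reactions replace what was made with something else. Even a normally robust trifluoromethyl group can occasionally become a carboxylic acid while crystals grow over weeks.

Here the final product may be draining into both monohydroxy pools, concealing an ordered pathway.

Dihydroxyarginine probably reverts to monohydroxyarginine with no enzyme present, so either apparent intermediate could include breakdown material. To test that suspicion in the fungal assay, repeat the time course with immediate injections. Then age those supernatants at room temperature, remeasuring against an internal standard after hours, a day and a week. Flag whichever isomers accumulate as dihydroxyarginine is lost, and assign the order from the earliest fresh samples, confirming it by supplying each isomer as substrate.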